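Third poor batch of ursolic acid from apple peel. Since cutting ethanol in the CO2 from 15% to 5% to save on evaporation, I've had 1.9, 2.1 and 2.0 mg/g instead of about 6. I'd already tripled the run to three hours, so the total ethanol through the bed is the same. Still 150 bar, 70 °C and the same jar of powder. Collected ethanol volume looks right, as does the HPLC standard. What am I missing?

It's the ethanol concentration that matters, more than the total passed through. Ursolic acid is barely soluble in CO2, and its solubility rises much more than proportionally with ethanol content, so tripling the time at 5% doesn't replace 15%. Your conditions make that worse, because CO2 at 150 bar and 70 °C has a density of only about 0.5 g/mL.

A weaker fluid can also make the yield level off lower, possibly because the peel holds on to the rest. It doesn't always, so assay hourly fractions at 5% before trying longer runs. A nearly empty third hour means more time won't help, while a substantial one means extraction is slow but continuing.

Go back to 15% for one hour. Your three hour runs use the same amount of ethanol, so they aren't saving any evaporation. To confirm the cause, re-extract a spent bed at 15%. Recovering most of the missing 4 mg/g would settle it, so keep all three residues. If little appears, rinse the outlet valve and lines with warm ethanol, since ursolic acid can deposit there when the ethanol flow is low.

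To really reduce solvent, collect 15 minute fractions at 15% and stop when the yield tails off. If your unit is rated for it, also try 300 bar and 50 to 60 °C with 10% ethanol for an hour, as denser CO2 may make up for some of the cosolvent. A 15 to 20 minute static soak at the start can help too, at little cost in ethanol.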